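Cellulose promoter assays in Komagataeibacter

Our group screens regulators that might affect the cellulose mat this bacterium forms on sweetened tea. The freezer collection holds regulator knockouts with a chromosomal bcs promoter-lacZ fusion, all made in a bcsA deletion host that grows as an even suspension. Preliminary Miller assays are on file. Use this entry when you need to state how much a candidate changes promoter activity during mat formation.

1. Rebuild the knockout and control with cellulose genes intact and the same single-copy fusion. This matters most, because a shared synthesis deletion can interact with the knockout and make almost no effect look about twofold.
2. Grow both pairs together in static tea medium at mat-forming temperature, since regulation can depend on conditions.
3. Disperse mat and liquid together, and read OD600 from the assayed suspension. Cross-check lumpy samples against total protein, because underestimated biomass inflates activity.
4. Calculate Miller units as 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600). The OD550 term corrects for debris.
5. Report the intact knockout-to-control ratio, confidence interval and absolute difference, since these describe cells that make mats.
6. Test the knockout-by-bcsA interaction with a two-way ANOVA on log activity. The distortion is known from only one promoter in another species and may be absent here.
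7. Accept the bcsA host for this promoter and condition only if the ratios agree closely. Otherwise, verify strains and normalisation and keep the intact value.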